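Can a protein fade from a blot without leaving the sample? After S-nitrosocysteine treatment, a common antibody barely detects the oxidized enzyme PTEN, probably because its binding site is masked. Oxidation is therefore underestimated. Any detector that needs one local feature can overlook molecules lacking it.

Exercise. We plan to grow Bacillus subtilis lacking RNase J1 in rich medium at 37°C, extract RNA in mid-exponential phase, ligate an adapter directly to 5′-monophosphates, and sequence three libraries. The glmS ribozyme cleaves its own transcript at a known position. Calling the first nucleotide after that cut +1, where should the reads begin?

Solution. This method also admits just one chemical form, so other forms will seem absent. The ligase corresponds to the antibody, and the ribozyme's product, which begins with a 5′-hydroxyl, to oxidized PTEN. Expect almost nothing at +1.

The analogy cannot supply the rest. In this strain, an unidentified activity removes two nucleotides from the hydroxyl end and leaves a ligatable monophosphate. Predict a clear peak at +3, which, read literally, puts the cut two nucleotides too far downstream. To see the original end, use a method indifferent to phosphorylation, such as end-enriched sequencing with cDNA circularization, and compare the two tracks.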